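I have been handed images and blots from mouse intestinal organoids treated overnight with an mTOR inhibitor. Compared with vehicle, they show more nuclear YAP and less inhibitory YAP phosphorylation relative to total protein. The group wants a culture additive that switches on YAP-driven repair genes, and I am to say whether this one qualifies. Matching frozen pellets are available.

They want gene expression, and nobody has measured it. That bothers me because of Yorkie, the fly counterpart of YAP. In the wing pouch, TOR inhibition makes it more nuclear and less phosphorylated while its enhancer binding and output decline. High TOR misleads too, lowering DIAP1 protein and bantam activity without detectably inhibiting Yorkie. The evidence is narrow, and the nuclear effect does not even extend to fly eye or leg, so I can only treat it as something to check here.

I will start with qPCR on the pellets for Ctgf, Cyr61 and Ankrd1, plus unrelated genes to catch a general transcriptional slump. Fresh organoids with YAP knockdown, with and without drug, will tell me whether those transcripts really track YAP.

If they rise in a YAP-dependent way, the additive is a candidate. If they stay flat or fall, I will withhold the recommendation and measure enhancer occupancy by chromatin immunoprecipitation, controlled with IgG, an unrelated locus and the knockdown.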